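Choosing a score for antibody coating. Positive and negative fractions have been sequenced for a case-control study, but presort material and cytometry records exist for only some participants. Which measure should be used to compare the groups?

Use the log ratio of each taxon's abundance in the positive versus the negative fraction (the log Palm index), since you can calculate it for everyone. Centre it on each participant's mean across a common set of taxa. This cancels the unknown fraction sizes, so it measures preferential targeting rather than absolute coating.

Filter rare taxa, treat absence from both fractions as missing, and check that results survive different pseudocounts. Compare groups by regression, with batch adjustment and false discovery correction. Unequal depth between paired fractions may shift scores even after rarefying, so fit with and without log2(positive reads/negative reads), from raw totals, as a covariate.

The Kau index also works for matching earlier studies, but depends more on abundance. The probability ratio needs cytometry fraction sizes, though no presort sequencing, so use it as a sensitivity analysis where records exist, checking that those participants resemble the rest.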